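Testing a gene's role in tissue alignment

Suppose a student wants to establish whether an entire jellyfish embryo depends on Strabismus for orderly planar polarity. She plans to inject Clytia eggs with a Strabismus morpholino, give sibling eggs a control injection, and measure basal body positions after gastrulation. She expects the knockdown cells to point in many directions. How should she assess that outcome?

She should compare the two sets of embryos directly. A different reading would be needed had she transplanted cells, since a poorly integrated graft can protrude and redirect its host as an extra aboral pole, even with Strabismus intact. Delivery into the egg involves no graft, so that explanation does not arise.

Both groups are reared together, fixed at the same stage, and imaged in matching regions. For every cell, she subtracts the basal body position from the apical centroid and takes the angle atan2(Δy, Δx). Cells with a displacement smaller than 1 µm are tallied separately as unpolarised.

She then represents the remaining angles as unit vectors and averages them within each embryo. The length of the average runs from zero, for directions that cancel, to one, for perfect agreement. These lengths and the unpolarised proportions are compared between treatments, with each embryo contributing one observation.

Given routine specificity controls, she should read greater disorder in the knockdown embryos as a requirement for Strabismus.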